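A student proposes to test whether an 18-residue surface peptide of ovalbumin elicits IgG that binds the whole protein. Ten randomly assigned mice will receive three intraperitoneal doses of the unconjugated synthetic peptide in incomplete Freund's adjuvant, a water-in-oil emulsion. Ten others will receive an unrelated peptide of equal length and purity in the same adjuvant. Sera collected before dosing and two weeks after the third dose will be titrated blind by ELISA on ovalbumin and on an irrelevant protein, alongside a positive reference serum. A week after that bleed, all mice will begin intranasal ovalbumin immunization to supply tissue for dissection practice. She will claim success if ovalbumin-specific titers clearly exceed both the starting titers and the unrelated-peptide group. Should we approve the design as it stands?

My eye goes first to the intranasal ovalbumin, since that could raise antibodies in both groups. But it starts a week after the final bleed, when the sera are already in the freezer, so it cannot touch the result. Could the adjuvant produce sticky sera that pass for a response? The unrelated-peptide group and irrelevant protein would expose that. Ten mice per group is ample for a severalfold titer difference, and two weeks after a third dose is a sensible time for IgG.

What about the missing carrier? A peptide of about 2 kDa would clear quickly from saline, but the emulsion releases it over days to weeks. It also needs T cell help, and eighteen residues can hold the roughly nine-residue core that MHC class II binds, along with an antibody epitope. Whether this one does depends on the sequence and mouse strain, so failure is a real risk. Still, she is asking whether this peptide elicits such antibodies, and failure would answer that for this formulation and strain. Conjugating it would change the question, and the reference serum already distinguishes a negative result from a failed ELISA.

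Then there is the plate. Proteins partly unfold on polystyrene, and antipeptide antibodies often prefer unfolded chains. A well holds perhaps 100 ng of ovalbumin, so even a tenth unfolding could give a good signal. That would matter if she were claiming recognition of the native fold in solution. Her stated claim, though, is IgG that binds the whole protein, and titration on full-length ovalbumin tests that in the ordinary sense.

Could she get a convincing positive without the peptide being responsible? Earlier exposure would show in the starting sera, and anything shared through housing or handling should appear in the randomized controls. There is also no carrier or linker shared between the immunogen and the plate to attract misleading antibodies.

I can't promise that the mice will respond, but I am fairly confident that meeting her criterion would support her claim. Let's approve it as it stands.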